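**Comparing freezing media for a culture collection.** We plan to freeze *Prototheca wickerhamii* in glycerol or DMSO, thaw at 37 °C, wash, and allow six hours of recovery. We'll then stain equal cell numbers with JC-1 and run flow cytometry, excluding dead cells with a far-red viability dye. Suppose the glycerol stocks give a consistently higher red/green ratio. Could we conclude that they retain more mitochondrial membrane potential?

**Best answer:** Unequal numbers of dead cells would be most people's first worry, but your gate removes those. What remains is that you are ranking samples on a scale whose top and bottom were labelled in other organisms. When a measurement is indirect, a reproducible difference shows that the samples differ, without guaranteeing which has more of the thing you care about.

Your scale assumes that redder cells have better-polarized mitochondria. If disturbed cells can also look redder, you might adopt the harsher medium for the entire collection.

That is a real possibility in *P. wickerhamii*, where CCCP, used to dissipate the potential, can drive the ratio up. Support for this is slim, and the reason is unknown. Your result alone would indicate at most a possible mitochondrial difference of unknown direction, and wouldn't favour DMSO either.

Split each recovered culture between vehicle and a few CCCP concentrations, stain them together, and compare background-corrected ratios. CCCP should clearly lower the ratio before you give it even a provisional conventional meaning. Confirm any ranking of potential with another probe that passes the same test, and meanwhile choose your medium by colony recovery.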